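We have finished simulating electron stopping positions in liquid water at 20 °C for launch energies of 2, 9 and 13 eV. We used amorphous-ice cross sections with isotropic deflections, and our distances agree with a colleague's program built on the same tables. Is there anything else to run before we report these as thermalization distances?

Yes, rerun with liquid-derived elastic data. Both programs inherit ice's weak scattering, which stretches distances most below 20 eV, so their agreement cannot validate the physics. A fitted multiplier will not work across energies either.

Draw flights from liquid elastic mean free paths and polar angles from the same dataset's (dσ/dΩ)sin θ. Then compare your 2 eV result with photoinjection measurements, and your 9 and 13 eV results with radiolysis, which implies roughly 7–8 nm root-mean-square. Do both, because findings on this replacement differ among labs.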